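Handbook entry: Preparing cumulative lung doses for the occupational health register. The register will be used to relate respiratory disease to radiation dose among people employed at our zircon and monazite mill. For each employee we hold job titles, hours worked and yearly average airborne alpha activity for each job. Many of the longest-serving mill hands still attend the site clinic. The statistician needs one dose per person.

Check the highest thorium intakes against urine or lung measurements before calculating doses.

1. Verify coarse-dust sampler efficiency, within-job variation and breathing rates, since understated intakes can exaggerate risk per unit dose.
2. Measure long-serving staff repeatedly, where signals are detectable, because air records can run severalfold low.
3. Subtract unexposed controls' values, because diet contributes thorium.
4. Divide by the ICRP Type S prediction for 1 Bq/day over each exposure history to obtain daily intake.
5. Compare matching periods and reassess persistent mismatches individually, because the evidence is too narrow for a universal correction.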